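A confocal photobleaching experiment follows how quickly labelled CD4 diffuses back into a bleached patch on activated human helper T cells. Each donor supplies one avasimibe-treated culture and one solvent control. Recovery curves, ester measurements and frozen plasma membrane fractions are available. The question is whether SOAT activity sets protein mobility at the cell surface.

Measure hexosylceramide and ceramide in those fractions, and repeat the bleaching with pactimibe and eliglustat before assigning a cause. The reasoning starts from avasimibe's two actions: it inhibits SOAT and also lowers glucosylceramide synthase (GCS) activity. A changed recovery curve could reflect either, however far esters fall.

GCS consumes ceramide, C, to make most T cell hexosylceramide, H. Avasimibe therefore tends to raise C, and it cuts H about as deeply as the GCS inhibitor D-PDMP. A preparation recovering a fraction k of the membrane yields kH and kC, so their quotient cancels k. Normalising within each donor gives:

R = (H/C with drug) / (H/C with solvent).

R consistently below one suggests GCS suppression, even if C stays level. Check this locally, since the underlying evidence is slight.

Two candidate causes then require two separate perturbations. Pactimibe, at equivalent non-toxic ester depletion, isolates SOAT provided sphingolipids hold steady. Eliglustat or GCS knockout isolates GCS. Whichever recreates the mobility change is favoured, and both may contribute. D-PDMP introduces further unknowns through its other targets, so matching it cannot identify GCS.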